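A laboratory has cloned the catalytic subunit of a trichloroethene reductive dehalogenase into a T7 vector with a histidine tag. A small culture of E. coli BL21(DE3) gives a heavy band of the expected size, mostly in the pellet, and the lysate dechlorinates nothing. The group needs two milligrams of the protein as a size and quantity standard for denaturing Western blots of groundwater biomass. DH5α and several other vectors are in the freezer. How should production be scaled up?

The protein is destined for denaturing blots, so it never has to fold or turn over substrate. Only its length, purity and amount matter.

An inactive lysate is a concern when the aim is working enzyme, which needs cobalamin and two [4Fe-4S] clusters. For that purpose, a trc promoter in DH5α can do much better than BL21(DE3), and a high-copy B12 uptake plasmid can roughly double activity even though its T7 promoter has no matching polymerase there. A blot standard, however, will be heated in SDS, which would strip out those cofactors anyway. Keep the T7 vector and BL21(DE3), and take advantage of the inclusion bodies.

1. Grow 500 mL of culture in LB with the appropriate antibiotic at 37 °C to an OD600 of about 0.6.
2. Add 1 mM IPTG, shake for three to four hours, and harvest. Neither vitamin supplements nor oxygen exclusion is needed.
3. Lyse the cells and centrifuge. Wash the pellet in buffer containing 1% Triton X-100, then in buffer alone.
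4. Dissolve the pellet at room temperature in buffered 8 M urea at pH 8, and spin out the debris.
5. Bind the protein to nickel resin, wash, and elute with imidazole, keeping urea present throughout.
6. Check size and purity by SDS-PAGE, and confirm that the antibody recognizes the band. Exchange the urea for an SDS buffer before heating, since hot urea modifies proteins.
7. Measure absorbance at 280 nm against a matching blank. Divide by the calculated molar extinction coefficient and the path length to obtain the concentration.
8. Freeze aliquots, and run a dilution series on each blot.

Judge this preparation by its yield of pure, full-length protein. If there is too little, grow more of the same culture.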